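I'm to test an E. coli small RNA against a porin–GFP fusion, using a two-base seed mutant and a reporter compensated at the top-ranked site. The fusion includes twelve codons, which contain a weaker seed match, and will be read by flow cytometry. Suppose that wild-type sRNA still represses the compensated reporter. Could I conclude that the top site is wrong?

I'd be treating one part as having one function. Shared parts break several things when edited, and the total gets pinned on one. Deleting the last residue of a 14-3-3 binding motif, for example, impairs both binding and the phosphorylation it needs.

My seed mutation could disrupt two duplexes, whereas my reporter change touches one. Wild-type sRNA might keep working through the other, and I'd discard a real site.

So no. The same bases can pair twice, allowing persistent repression or failed rescue. I'll search the leader and those codons for every match, compensate them singly and together, and test both sRNAs against empty vector. If each single-site reporter answers to both sRNAs, the sites are probably redundant.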